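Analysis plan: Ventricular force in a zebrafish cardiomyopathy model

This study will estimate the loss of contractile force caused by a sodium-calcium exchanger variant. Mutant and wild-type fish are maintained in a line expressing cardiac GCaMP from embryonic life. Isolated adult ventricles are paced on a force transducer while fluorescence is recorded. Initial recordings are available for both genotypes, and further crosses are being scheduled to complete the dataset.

The primary estimate will come from nontransgenic fish. Lifelong calcium binding by GCaMP could benefit mutant hearts and impair normal ones, so a comparison confined to carriers could understate the disease. Evidence from human engineered tissue is limited, and we assume no size or direction in fish.

Crosses will supply each genotype with no transgene, a sensorless control construct, or GCaMP. Age, stretch, pacing and bath calcium will be matched across several clutches.

We define R as mean mutant force divided by mean wild-type force. The primary outcome is nontransgenic 1 − R. Control-construct fish will be compared with nontransgenic fish to assess construct effects.

Sensor distortion is I = R(GCaMP) / R(control construct), with values above one denoting masking. Its interval will come from the genotype-by-construct interaction on log force, accounting for clutch. Pooling requires the whole interval to fall within a margin fixed beforehand. Absolute forces will accompany all ratios.

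Existing recordings will be reported as conditional on GCaMP. Calcium kinetics will be verified in nontransgenic myocytes briefly loaded with Fura-2.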